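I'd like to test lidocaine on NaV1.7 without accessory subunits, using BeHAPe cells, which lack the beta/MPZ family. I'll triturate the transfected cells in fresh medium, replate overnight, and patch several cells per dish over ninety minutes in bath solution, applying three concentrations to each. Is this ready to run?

Native beta subunits would be the usual worry, but your line has none. I'm more concerned about what the cells undergo beforehand, since steps meant only to ready a sample can provoke it. Ribosome-stalling drugs, used to preserve a protein's association with ribosomes, can reduce it when applied harshly, probably by triggering a stress response.

Your provocations are fresh medium and shear. Both make BeHAPe cells bleb and resist sealing, and they also deteriorate in the bath. You would lose recordings and might blame late deterioration on lidocaine.

So revise it first. Make conditioned medium by filtering it from cultures held a week past confluence. The day before recording, lift with Versene, resuspend in that medium, and pass through a 10 µm mesh with barely any pipetting. Plate several dishes in the same medium. Finish each within about 30 minutes in the bath, drug applications included, even if that means one cell per dish.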